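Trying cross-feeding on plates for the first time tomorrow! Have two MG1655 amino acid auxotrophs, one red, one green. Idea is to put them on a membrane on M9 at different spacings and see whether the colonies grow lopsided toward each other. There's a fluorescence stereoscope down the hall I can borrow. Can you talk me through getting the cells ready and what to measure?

Start both strains tonight in M9 glucose with their required amino acids (about 100 µg/mL), or LB if necessary. Washing matters most, because carried-over amino acids can look like cross-feeding.

Tomorrow:

- Wash each culture three times in M9 salts, leave for an hour in unsupplemented M9 glucose at 37 °C, and adjust to OD600 0.1.
- Lay sterile 0.2 µm polycarbonate membranes, ideally black for low fluorescence background, on well dried M9 glucose plates.
- Spot 1 µL of each strain at 3, 5, 8 and 12 mm between centres, using a paper template under the dish. Aim for three replicates, with one pair per plate.
- Include each strain alone, a 1:1 mixed spot and a pair on supplemented agar.

Incubate at 37 °C in a humid box. Image once the spots dry, then daily for a week, in brightfield and both colours with fixed settings. Measure area and the radius toward and away from the partner, both from the original spot centre. Plot the difference between those radii divided by their sum against spacing. The facing sides may brighten before they bulge, so compare their fluorescence too.

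If only the mixed spot grows, move closer or inoculate more densely. If even that fails, add about 1 µg/mL of each amino acid to get them started, including in the controls.

Motile E. coli can also make lopsided colonies by moving on the membrane, even over 1.5% agar. Yours may not, but if the supplemented controls start round and then bulge in random directions, try ΔfliC versions of both strains next time.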